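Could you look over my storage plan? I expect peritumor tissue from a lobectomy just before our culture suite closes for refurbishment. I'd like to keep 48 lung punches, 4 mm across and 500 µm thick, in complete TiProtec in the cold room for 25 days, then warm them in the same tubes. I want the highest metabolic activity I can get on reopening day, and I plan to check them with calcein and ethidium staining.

Leave out both deferoxamine and LK 614. In human lung punches stored this long and rewarmed in their storage solution, these iron chelators lower Alamar Blue activity severalfold, and your stain can miss the difference.

Rest the punches overnight in culture medium and take an Alamar Blue baseline. Store each at 4 °C in 500 µL chelator-free TiProtec with 1% penicillin/streptomycin, without solution changes. On day 25, warm the tubes for 3 h at 37 °C, repeat Alamar Blue on triplicate punches alongside your staining, and report blank-corrected activity relative to baseline.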